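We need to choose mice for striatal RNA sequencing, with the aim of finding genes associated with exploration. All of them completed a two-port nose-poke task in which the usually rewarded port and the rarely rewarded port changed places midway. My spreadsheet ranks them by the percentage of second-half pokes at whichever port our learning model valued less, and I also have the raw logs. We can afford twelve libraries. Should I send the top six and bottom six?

Selecting straight from that ranking could give you habit-associated genes labelled as exploration genes. In the second half, the less valued port is mostly the former favourite, so your top six may be your most persistent mice. Ranking on later pokes keeps the problem, since habits can trail values by dozens of trials.

Before committing tissue, rerank on lower-valued pokes from the first-half plateau, where habit supports the better port. Then split second-half rates by whether the former favourite or the alternative was valued lower, noting each denominator. Mice that stand out only by revisiting their favourite may be habitual or slow to relearn.

Next, fit complete sessions hierarchically with P(favourite) = logistic(βΔQ + κΔH), taking favourite minus alternative for values Q and traces H. Start traces at zero and update H ← H + η(c − H), estimating η and setting c to 1 for the poked port, otherwise 0. Select mice with contrasting β (low means more random), consistent plateau rankings and similar κ (habit strength).

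This selection rule is untested, so first simulate your schedule, varying β and κ separately. If you cannot recover the difference, describe any genes as associated with lower-value choice, which could reflect either trait.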